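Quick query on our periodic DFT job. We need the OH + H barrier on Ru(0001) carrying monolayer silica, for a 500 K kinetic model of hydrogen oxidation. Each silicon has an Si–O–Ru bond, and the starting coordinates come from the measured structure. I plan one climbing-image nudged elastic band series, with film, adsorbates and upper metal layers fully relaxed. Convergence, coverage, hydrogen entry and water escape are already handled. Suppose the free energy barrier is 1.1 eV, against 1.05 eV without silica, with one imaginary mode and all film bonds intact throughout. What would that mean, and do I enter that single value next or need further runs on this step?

At 500 K, kT is about 0.043 eV, so an extra 0.05 eV slows this step roughly threefold. The covered and bare calculations share a metal, a reaction and presumably a functional, so much of their error should cancel. Even so, a gap this small is within what the functional and harmonic entropies could shift.

Besides adding confinement, the silica adds atoms that can relax, and we should ask whether that gives the reaction an unrealistically easy path. In a periodic cell, a loosely held sheet could lift or slide as a whole in step with one reaction event, which a real extended film could not do. Our monolayer, however, is tied to ruthenium through oxygen at every silicon, and those bonds survive along the band. What remains is local flexing and tilting of tetrahedra, which the real film can also do on vibrational timescales. Freezing it would add an artificial constraint rather than give us a meaningful second barrier.

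The same anchoring fixes the film's height and registry, and we start from the measured structure, so there is no family of plausible gap widths to scan. A band that broke or remade an anchor would mix film chemistry into the barrier, but the supposed result excludes that. A converged climbing image between OH + H and water, with one imaginary mode, is the usual evidence for the right saddle. Coverage and transport could still make the covered surface behave very differently overall, but we have handled those separately.

We enter 1.1 eV as the single barrier, with no further runs on this step. It means the anchored film has little effect on the intrinsic OH + H reaction, and the nominal threefold slowing is within DFT uncertainty. We can be reasonably confident in that reading.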